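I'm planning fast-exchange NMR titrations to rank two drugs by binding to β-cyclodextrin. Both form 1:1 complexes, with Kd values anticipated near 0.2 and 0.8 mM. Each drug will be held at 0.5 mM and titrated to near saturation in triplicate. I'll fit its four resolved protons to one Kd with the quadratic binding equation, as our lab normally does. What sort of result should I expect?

Ligand depletion is the obvious concern when Kd is so near the drug concentration, but your quadratic equation accounts for it.

A subtler question is whether one way of reducing several signals to a number can be trusted. Replicates all pass through the same analysis, so they conceal any dependence on it. That matters when another defensible analysis would give a different answer. With very weak amino acid–nucleotide binding, for instance, small or nearly straight shift curves can yield extreme constants, protons can disagree about the ranking, and pooling them is unvalidated.

You, however, have cyclodextrin–drug complexes between 0.1 and 1 mM, just where shared fitting is supported. Your curves will approach their plateaus, and with 1:1 binding every proton follows the same bound fraction.

Expect different shift amplitudes described by one Kd per drug, usually more precise than an average of separate fits. A fourfold gap should be clear. Go ahead, and rank by the shared values with intervals from your triplicates.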